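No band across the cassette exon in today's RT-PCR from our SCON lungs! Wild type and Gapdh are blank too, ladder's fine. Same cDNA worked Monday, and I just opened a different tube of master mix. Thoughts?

The new tube of master mix is the prime suspect. With wild type and Gapdh blank too, the whole PCR failed, so today's gel says nothing about your SCON allele. The visible ladder largely clears the gel and imaging, unless your ladder carries its own stain and the samples need it added.

The quickest test is a small Gapdh run comparing the new tube with the old one, or any mix that worked for someone this week. Give each mix Monday's cDNA, an independent template known to amplify, and a water control. Thaw the new tube completely and mix it well first, because components separate during freezing. Use Monday's program and read the result this way:

1. If only the trusted mix works, the new tube is bad or is a different product. Check its concentration, whether it includes polymerase and magnesium, and whether it needs longer hot-start activation. If it is the same product, discard it and note the lot.
2. If both mixes work, today's failure was probably poor mixing, an omitted component or the wrong program. Just rerun your samples.
3. If the independent template works but your cDNA fails, the cDNA has degraded or was misdiluted, which is less likely within a week. Make a fresh dilution from stock, or repeat the reverse transcription with 500 ng to 1 µg of RNA.
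4. If nothing works, look at what the reactions share. Check the cycler log, then use fresh water, fresh primer dilutions and another machine.

If you have plenty of cDNA, include the cassette reactions with the trusted mix in the same run, and you may still get your result today. If it's scarce, troubleshoot with wild type only. Once a tube proves good, aliquot it and keep one back for testing future batches.

When the bands return, remember that correctly spliced, unrecombined SCON gives the same size product as wild type, because the artificial intron is removed.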